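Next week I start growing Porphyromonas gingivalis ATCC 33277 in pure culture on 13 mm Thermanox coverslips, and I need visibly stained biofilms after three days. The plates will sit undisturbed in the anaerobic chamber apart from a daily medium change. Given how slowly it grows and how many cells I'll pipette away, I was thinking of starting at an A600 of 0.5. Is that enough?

Dilute to a final A600 of 0.01. That matters more than anything else here, because this strain, by itself on Thermanox, can give less biofilm or even none when you seed it more heavily. At 0.01 you get a clearly stainable biofilm on the third day, with no allowance needed for slow growth or pipetting losses.

Use a 48-hour culture, washed once in PBS, and make the dilution in pre-reduced brain heart infusion containing hemin and menadione. Keep the coverslips anaerobic for 72 hours, swapping about three-quarters of the medium each day. Finish with a single gentle PBS rinse and stain with crystal violet.

I can't tell you that 0.5 would fail, since the point where trouble starts hasn't been pinned down. If you do use it and get a poor coating, run it beside 0.01 before going any higher. Use replicates from the same culture, treat them identically and subtract a medium-only coverslip. Distinctly weaker staining at 0.5 would make lighter seeding the first thing to try. For next week, set up your plates at 0.01.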